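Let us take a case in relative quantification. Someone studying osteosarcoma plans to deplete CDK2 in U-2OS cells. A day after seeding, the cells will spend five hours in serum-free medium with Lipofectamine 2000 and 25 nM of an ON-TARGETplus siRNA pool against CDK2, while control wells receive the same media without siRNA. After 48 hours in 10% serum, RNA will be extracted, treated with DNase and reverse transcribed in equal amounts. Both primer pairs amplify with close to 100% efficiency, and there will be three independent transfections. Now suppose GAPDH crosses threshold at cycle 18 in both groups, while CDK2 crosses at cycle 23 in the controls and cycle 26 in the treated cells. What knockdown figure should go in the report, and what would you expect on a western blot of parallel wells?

We begin with what the instrument sees, which is fluorescence from amplified DNA. CDK2 sits five cycles behind GAPDH in controls and eight behind after treatment. With doubling each cycle, that three-cycle difference leaves one eighth as much template.

Could something else give or hide that signal? Genomic DNA or primer dimers would add signal and make the knockdown look smaller, but we have treated with DNase, and cycle 26 is comfortably early for a clean assay. GAPDH holds at 18 with equal RNA input, so a shifting reference or general failure of reverse transcription is a poor explanation.

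Now suppose the siRNA did nothing to CDK2 directly. Our controls lack a non-targeting duplex, and possibly the lipid, so transfection stress could slow cycling and lower CDK2 somewhat. Both groups get the same serum withdrawal, though, followed by two days of recovery. An eightfold nonspecific fall with 25 nM siRNA is unlikely, and we would expect readings much closer to cycle 23. A non-targeting pool will matter when we assign phenotypes, but it is unlikely to move this figure much.

The blot responds to protein, including whatever was made before transfection. That pool has to decay or be diluted by division. As a rough illustration, if those processes together halve it every 12 to 24 hours, then after two days we would have about 20 to 35% left, allowing for continued synthesis from the residual message.

We should report about 87.5% knockdown of CDK2 mRNA, or a relative expression of 0.125, normalized to GAPDH and compared with the no-siRNA control. On the western we expect a clearly weaker band near 34 kDa with an unchanged loading control, probably down by well over half. The protein percentage needs its own densitometry, since it may lag behind the mRNA.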